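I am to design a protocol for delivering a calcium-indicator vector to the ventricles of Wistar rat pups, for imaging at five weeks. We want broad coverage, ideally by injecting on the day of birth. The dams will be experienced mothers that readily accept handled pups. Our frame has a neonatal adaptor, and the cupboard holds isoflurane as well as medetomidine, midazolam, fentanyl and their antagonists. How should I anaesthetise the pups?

Rejection by the mother is the usual fear, but these dams accept handled young, so I can put that aside.

What gives me pause is choosing the age for the vector's sake and then picking an anaesthetic as though the two were independent. A newborn's organs are still developing, and drugs that older animals shrug off may be too much for it. Nor does ending the sedation necessarily end the harm.

The reversible mixture is tempting because it needs no mask. Yet at standard doses it kills mouse pups treated before roughly 48 hours, while those treated at 48-72 hours tolerate it. The younger ones wake normally and die 12-24 hours later, with cardiorespiratory immaturity the suspected reason. Rats are also born immature, so I could record perfect recoveries and still lose my imaging cohort. That is only a suspicion, and I can't assume the mouse boundary holds for them.

So I'll settle the anaesthetic first and let it fix the earliest date. If the day of birth is essential, I'll seek approval for isoflurane. If we prefer the mixture, I'll agree rat doses and humane endpoints with the vet and pilot a few pups at an older age. Either way, I'll check breathing, colour and milk spots against untreated littermates for at least 24 hours, including overnight. I'll commit litters only at an age where treated pups are still thriving after that.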